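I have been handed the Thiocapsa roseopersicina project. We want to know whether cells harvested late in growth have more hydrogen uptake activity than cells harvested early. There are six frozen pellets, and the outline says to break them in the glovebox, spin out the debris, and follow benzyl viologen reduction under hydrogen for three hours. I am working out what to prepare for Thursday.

The glovebox alone may not keep the hydrogenase working, since raw supernatant can stall within about half an hour. I will pass each supernatant through a desalting column equilibrated with anoxic buffer, then add fresh reduced glutathione to 2.5 mM. Together these steps can roughly double the peak rate and keep the reaction going for hours, probably by removing small inhibitors and favoring reductive reactivation. That expectation comes from cyanobacterial extracts, so I will first split one Thiocapsa lysate and assay it untreated, desalted, and desalted with glutathione.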